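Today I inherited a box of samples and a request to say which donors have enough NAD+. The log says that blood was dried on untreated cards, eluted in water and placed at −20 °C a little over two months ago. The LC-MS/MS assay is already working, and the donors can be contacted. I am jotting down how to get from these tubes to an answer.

Most people would run the box and pass anyone reading high, assuming NAD+ only decays. That holds on cards, but frozen water eluates can reach double their original level or beyond, so I could be passing deficient donors. Nothing I add now will repair that. I will request new spots on guanidinium-coated cards, extract promptly and make anything destined for the freezer 67% acetonitrile first. Either measure should prevent the gain. The evidence is slim, so I will also remeasure a few new extracts after storage, watching for increases as well as losses.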